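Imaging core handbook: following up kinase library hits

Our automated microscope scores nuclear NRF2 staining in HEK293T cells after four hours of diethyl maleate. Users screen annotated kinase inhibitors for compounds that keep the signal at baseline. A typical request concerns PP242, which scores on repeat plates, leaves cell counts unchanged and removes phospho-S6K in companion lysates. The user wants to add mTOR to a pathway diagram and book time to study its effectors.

1. Book a target comparison first. Plate vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM) and serum and amino acid withdrawal, each with and without activator, at equal oxygen. PP242 can be the only one that stops NRF2 accumulating in this line, despite the expectation that a short-lived protein needs mTORC1.

2. Adjust Torin1 and PP242 to equal loss of phospho-S6K and phospho-4E-BP1. This pair matters most because they share a target but differ chemically. Rapamycin inhibits mTOR too incompletely to decide the matter.

3. Subtract unstimulated from stimulated nuclear intensity, and test each increase against vehicle's. Confirm by blot, since nuclear staining also reflects localization.

4. Label a hit confined to PP242 as probably off-target, however well it repeats. If Torin1 agrees, seek genetic confirmation before imaging effectors, because a library annotation cannot establish cause.

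5. Make this check with your own activator. The discrepancy comes from limited blotting in one line, and findings elsewhere are mixed.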